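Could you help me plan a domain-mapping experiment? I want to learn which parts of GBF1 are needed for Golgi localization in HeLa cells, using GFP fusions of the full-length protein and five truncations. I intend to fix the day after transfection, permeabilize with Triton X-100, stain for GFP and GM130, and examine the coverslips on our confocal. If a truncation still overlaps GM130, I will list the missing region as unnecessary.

What stands out is that GBF1 cycles between cytosol and Golgi, and you would be judging it after Triton. In these cells, a GBF1 truncation can lose around four-fifths of its Golgi share and still stain normally, even beside mutants that look dispersed. Fixation sometimes erases the real targeting of other truncations, too. The change that matters most is therefore to quantify your fusions in living cells.

1. Express all six at similar levels, close to endogenous GBF1. Add a dish with free GFP to show how much signal comes from cytosol overlapping the Golgi.
2. Label the Golgi with 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C. Wash, then chase for 30 minutes.
3. Take live confocal images at 37°C, with settings that record faint cytosol and leave the Golgi unsaturated.
4. Build the Golgi mask from the ceramide channel, starting at the image mean plus five standard deviations. Outline cells using the GFP channel's mean. Inspect the masks and keep one rule for every construct.
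5. Subtract background, then calculate percent targeted = 100 × summed Golgi GFP / summed whole-cell GFP. Score 20–30 cells per construct across independent transfections.
6. Compare each truncation with full-length protein and free GFP. Even full-length protein may have only a tenth of its signal at the Golgi, and a low value does not establish that binding is absent.

Test function separately, with endogenous GBF1 inactivated. Don't use a crude membrane pellet to confirm targeting, since poorly targeted mutants pellet as well.

Results vary between labs, so if you want fixed images, measure full-length protein, truncations and free GFP live, after fixation and after Triton, with identical settings and a Golgi marker that survives processing. Accept those images where the share holds steady and the antibody stain agrees. Draw your domain map from the live percentages.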